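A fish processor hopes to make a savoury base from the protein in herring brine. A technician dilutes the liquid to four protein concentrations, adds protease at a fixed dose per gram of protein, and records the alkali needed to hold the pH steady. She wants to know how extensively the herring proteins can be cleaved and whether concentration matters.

Let the brine contain s grams of small solutes per gram of protein. At protein concentration P, the solute concentration is sP and the enzyme concentration is rP, where r is the dose. Any trend with protein is therefore also a trend with solutes. Moreover, solute per unit of enzyme equals s/r at every dilution, so even the weakest digest may be suppressed.

Separating the effects requires lowering s. Reserve some brine and dialyse the rest cold against distilled water until the bath stays near 1 µS/cm. A 14 kDa membrane also passes small peptides, and the volume changes, so remeasure protein before diluting and dosing. Digest both preparations at the extreme loadings.

Percentage hydrolysis is 100VN/(mαh), for V mL of base of normality N and m grams of protein. Use the amino group dissociation α for your conditions and the peptide bond content h for fish protein.

Compare levels and slopes, confirming any gap by free amino groups. Citrated plasma can lose a third or more, but that may not transfer to herring, so run this pair first.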